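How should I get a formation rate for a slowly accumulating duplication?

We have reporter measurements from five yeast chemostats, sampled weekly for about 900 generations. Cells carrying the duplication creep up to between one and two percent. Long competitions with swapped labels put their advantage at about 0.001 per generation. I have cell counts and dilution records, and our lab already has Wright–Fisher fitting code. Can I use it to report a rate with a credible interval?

Check the strength of selection first, because it decides whether your code is adequate. Yours is about 0.001, so go ahead with Wright–Fisher and leave the rate uncorrected.

The trouble with chemostat data arises for strongly favored variants, around s = 0.1. There, Wright–Fisher, which lacks overlapping generations, nutrient-dependent growth and start-up, gets s right but puts the rate roughly three- to fivefold too high. Those cases need a chemostat simulator or calibration against one. Your variant's advantage is a hundred times smaller, and at that strength the two models perform comparably.

I would proceed like this.

1. Convert time to generations, each lasting ln(2)/D for dilution rate D. Match the effective population size to your vessels.

2. Include the ancestor, the duplication and a class for other beneficial mutants. In each generation, apply mutation, weight the frequencies by fitness, and draw the next population by multinomial sampling.

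3. Draw the formation rate and s from broad log-uniform priors, making sure the range for s extends well below 0.001. If your code uses neural posterior estimation, train a spline flow on 10,000–100,000 simulations and confirm that independent training sets agree.

4. Fit the five vessels individually. Simulate from each posterior and overlay the curves on your measurements. If a late downturn distorts the early fit, use only the initial rise.

5. Repeat with different rates and effects for the competing mutants, which have plenty of time to matter over 900 generations.

6. Report each rate and interval as fitted, and compare the fitted s with your competitions. That comparison checks s only, so describe the rate as a model-based estimate.

The agreement under weak selection has not been explored across many setups. If a reviewer asks, you can check it by fitting simulated chemostat curves with known parameters. Dividing your rate by four, as one might provisionally do for a fast sweep, would simply introduce an error.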